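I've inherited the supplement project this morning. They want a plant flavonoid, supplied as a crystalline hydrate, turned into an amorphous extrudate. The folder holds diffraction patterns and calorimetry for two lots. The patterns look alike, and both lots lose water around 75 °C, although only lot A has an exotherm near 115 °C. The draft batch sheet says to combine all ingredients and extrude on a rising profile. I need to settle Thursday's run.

That exotherm interests me. Lot A probably loses its order along with its water and then crystallizes anew. Lot B may go straight to crystalline anhydrate, leaving nothing to exploit. I'll use A and keep it from drying out.

But where would that disorder appear under the draft procedure? It would appear among unmelted polymer grains, and might be gone before they flowed. I need the melt waiting for the flavonoid.

So I'll melt polymer and plasticizer through two upstream kneading blocks, cool to a measured 75 °C or so, and only then side-feed the hydrate. A 90° block goes immediately after the port, and everything through the die stays cool. I'll choose the plasticizer level for about 1,000–10,000 Pa·s, giving no credit to the liberated water. My feeder setting is dry throughput × active fraction / (1 − hydrate water fraction).

I'm extrapolating from one drug in one carrier, so I want a matching anhydrous run and polarized light images of both. If I see crystals, I'll try harder kneading or lower loading before more heat.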